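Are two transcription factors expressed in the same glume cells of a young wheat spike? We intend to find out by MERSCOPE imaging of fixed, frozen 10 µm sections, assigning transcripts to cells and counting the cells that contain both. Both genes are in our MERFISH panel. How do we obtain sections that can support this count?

A cell scores for both genes only when both transcripts are detected, so poor capture hides coexpression. Detection comes from fluorescent spots, which these wheat sections yield well despite remaining visible after days of clearing. Selecting for transparency therefore throws away usable cells.

It follows that you should time the clearing: one day with proteinase K at 47 °C, then one to four enzyme-free days at 37 °C. Check autofluorescence and DAPI staining. Since capture varies between replicates, image spares too, and count double-positive glume cells in the sections with good overall capture.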